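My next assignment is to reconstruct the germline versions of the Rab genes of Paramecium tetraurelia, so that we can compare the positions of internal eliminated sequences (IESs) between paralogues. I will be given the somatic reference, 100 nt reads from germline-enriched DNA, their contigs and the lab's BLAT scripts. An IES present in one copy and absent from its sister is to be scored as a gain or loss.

The routine would be to align the contigs and keep TA-bounded insertions, but that overlooks around 5% of IESs, and I could mistake any of them for an evolutionary loss. Some are pairs with a tiny retained spacer, as short as one base, and they occur even in exons.

I need evidence that bypasses the contigs. I'll align the reads to the reference and flag uncalled positions where alignment ends accumulate, using about a tenth of mean coverage as my cutoff. A few dozen of these, including any in Rab genes, get followed stage by stage together with simulated pairs and comparable single IESs. Perhaps BLAT reports a pair as one insertion with unacceptable ends, or perhaps assembly or masking has already removed it.

If I see the former, I'll attempt a split into two TA-bounded pieces, provisionally at least 26 bp each, that leave precisely the somatic sequence. I'd trust it after it rescues the simulations, spares the singles and agrees with spanning reads. Where contigs lack the site, I'll attempt local reassembly. I won't score an absence until the reads agree.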